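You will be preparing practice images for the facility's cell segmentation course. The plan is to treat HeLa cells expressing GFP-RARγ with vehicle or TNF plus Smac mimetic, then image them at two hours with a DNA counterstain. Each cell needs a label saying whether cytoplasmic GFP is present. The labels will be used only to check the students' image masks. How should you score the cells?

A nuclear paralog is needed when images are to support selective release or a shared mechanism. These labels record only where fluorescence is, so score as usual.

1. Outline nuclei from the DNA channel, so that the boundary does not depend on GFP.
2. Subtract background and measure GFP in the rest of each cell, keeping settings fixed so that values are comparable.
3. Apply one threshold throughout for consistency, and label each cell as positive or negative for cytoplasmic GFP.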